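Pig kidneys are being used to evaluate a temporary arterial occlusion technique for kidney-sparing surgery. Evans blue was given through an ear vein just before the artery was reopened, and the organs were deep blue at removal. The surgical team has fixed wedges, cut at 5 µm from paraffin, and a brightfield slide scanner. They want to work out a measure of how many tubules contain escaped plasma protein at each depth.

Visible color depends on dye concentration multiplied by light path. An organ offers millimeters of tissue, a section offers micrometers, and processing may also extract dye. Leaked protein can therefore look colorless while newly arrived blood stays blue.

It follows that dye should report gross leak and reperfusion, while albumin immunohistochemistry locates the protein. At each depth, calculate 100 × positive tubules / tubules examined, counting luminal or diffuse cytoplasmic staining and excluding reabsorption droplets.

This explanation is untested and the evidence comes from rats, so compare immunostained and unstained neighboring pig sections.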